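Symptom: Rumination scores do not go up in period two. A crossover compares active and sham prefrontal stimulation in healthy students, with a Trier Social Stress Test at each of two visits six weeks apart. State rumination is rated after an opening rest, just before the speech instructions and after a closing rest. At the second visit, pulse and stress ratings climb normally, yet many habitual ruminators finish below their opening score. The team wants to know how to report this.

Explanation: On repeat exposure, reliable increases over an early baseline can almost disappear, and about a third of high ruminators may end reliably lower. Scores can drop before the stressor starts, however, so this does not establish relief. Pulse and stress ratings cannot confirm that rumination was induced.

Action:

1. For each visit and trait group, compare the closing score with both the opening score and the pre-speech score. Keep both, since only the opening rating also follows rest.
2. Calculate (post − pre) / (SD × √(2 × (1 − r))), using the baseline SD and scale reliability r, with one denominator for both visits.
3. Count values above 1.96, below −1.96 and between them separately. Error alone puts about 2.5% in each tail.
4. Check for a higher opening score at visit two, which would suggest anticipation.

If increases are near chance and the mean does not rise against either baseline, judge prevention from the first visit, between groups, and recalculate power. The evidence comes from one laboratory, and a hidden rise is unconfirmed for second visits alone, so plot your own three ratings.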